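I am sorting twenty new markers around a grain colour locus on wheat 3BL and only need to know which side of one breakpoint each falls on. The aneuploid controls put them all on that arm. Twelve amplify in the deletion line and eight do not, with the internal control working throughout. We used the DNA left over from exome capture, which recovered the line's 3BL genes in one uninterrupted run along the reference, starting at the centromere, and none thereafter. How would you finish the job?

I would score them directly from the line you have. The twelve positives are proximal to the break, and the eight negatives are distal.

Extra work is called for when a line's structure rests on chromosome banding alone. An apparently terminal deletion can keep a small piece from near the tip, and markers on that piece then look proximal. In that case you add at least two independent lines broken farther out and accept a proximal call only if they are positive too.

Your exome data make that unnecessary. They sample genes densely along the arm in this same DNA, and they show a single retained block. A displaced piece would have produced a second group of recovered genes beyond the gap.

To finish, define the boundary by the last gene recovered and the first gene missing, which is more precise than the published fraction length. Tabulate the markers on either side. Then make the routine check against the assembly or your genetic map as you choose flanking markers for the colour locus.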